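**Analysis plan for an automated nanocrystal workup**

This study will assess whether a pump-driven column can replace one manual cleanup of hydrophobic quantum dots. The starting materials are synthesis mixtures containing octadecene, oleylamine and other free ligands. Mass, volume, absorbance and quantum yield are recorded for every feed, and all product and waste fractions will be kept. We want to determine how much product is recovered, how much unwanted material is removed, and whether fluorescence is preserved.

The loading solvent will be settled first, because capture depends on dot-bearing oil wetting the packing. We will use methanol, which leaves that oil undissolved. Ethanol loading, although familiar from centrifugation, creates agglomerates that do not themselves adhere. A vial shaken under ultraviolet light must show coated, fluorescent beads before column work begins.

Each run will load 2 mL of crude with methanol, at up to 10 mL/min, onto a methanol-conditioned 24 mL column of nonporous octadecyl-silanized beads measuring 70–110 μm. Washes will be 2 VE of methanol followed by 0.5 VE of ethanol, VE being the volume that elutes 99.5% of a dye pulse. Hexane will elute the product. Leakage during loading will prompt a wetting check and a smaller load, whereas leakage in ethanol will prompt a shorter wash.

We will report recovery as the product-to-feed ratio of dilution-corrected first-exciton absorbance times volume. Removal will be waste residue mass, after overnight drying at 100 °C, over crude mass. Quantum yield and gas chromatography will complete the assessment. Because prior evidence is narrow, we will replicate runs alongside a single manual precipitation.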